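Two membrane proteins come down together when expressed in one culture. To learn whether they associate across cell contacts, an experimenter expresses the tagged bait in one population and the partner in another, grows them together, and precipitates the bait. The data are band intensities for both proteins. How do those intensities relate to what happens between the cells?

Recovered partner scales with recovered bait times the fraction holding a neighbour's partner. Suppose bait can hold it only with partner in its own membrane. In bait-only cells that fraction is then zero, in every replicate.

Bait cells must therefore also receive partner, P1. Since P1 can precipitate from the same membrane, neighbours need a distinguishable version, P2. It follows that you should mix bait-plus-P1 cells with P2 cells, blot specifically for P2, and divide by recovered bait. How often this requirement occurs is unknown, so run the bait-only mix alongside.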